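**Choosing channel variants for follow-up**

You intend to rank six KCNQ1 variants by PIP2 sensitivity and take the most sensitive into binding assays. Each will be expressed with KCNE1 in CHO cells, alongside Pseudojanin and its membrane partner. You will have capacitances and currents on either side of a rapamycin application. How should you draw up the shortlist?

Check each variant's starting current before ranking anything. This enzyme and anchor leave very little wild-type current even without rapamycin. A variant that is already silenced has almost nothing more to lose, so fractional inhibition could misplace it. Outcomes are not uniform across laboratories, and each variant needs checking in your hands.

Express each with active enzyme plus anchor, dead enzyme plus anchor, and neither, matching DNA dose and expression time between the enzyme groups. Accept fluorescent cells regardless of current size. Two minutes after break-in, without drug, measure end-of-pulse and tail currents and compare them in pA/pF.

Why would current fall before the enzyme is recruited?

The loss needs 5-phosphatase activity, since dead and 4-phosphatase-only versions spare the current. Surface and total amounts of tagged channel do not detectably change. The rest is unsettled. A slight PIP2 decline might silence a very sensitive channel, or days of expression might cause larger lipid losses or secondary changes.

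Rank by rapamycin response, against time-matched dead controls, only where baselines agree. List variants with reduced baselines separately, report their losses, and keep them as candidates, because their ratios describe only residual current.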